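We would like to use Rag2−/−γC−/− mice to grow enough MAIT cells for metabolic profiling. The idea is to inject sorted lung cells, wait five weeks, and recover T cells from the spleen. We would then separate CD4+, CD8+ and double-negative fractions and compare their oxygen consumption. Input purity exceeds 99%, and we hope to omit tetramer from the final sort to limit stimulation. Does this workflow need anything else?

It needs an early cleanup. Conventional T cells can rise to around a tenth of the graft in a fortnight, and your final sort would collect them along with the MAIT cells.

After injecting 10^5 cells intravenously, administer anti-CD4 and anti-CD8 by the intraperitoneal route, using 0.1 mg of each on day 2 and again on day 5 or 6. Give no further doses.

Targeting the very markers you intend to sort on seems self-defeating. Yet a short exposure need not determine what an expanding population eventually contains. In the lung, conventional cells drop below detection, while MAIT frequency changes little and all three subsets persist in approximately wild-type ratios. Plan on collecting three fractions.

The evidence is narrow and does not cover spleen or metabolism, so begin with a small treated group and an untreated one. Stain spare aliquots with tetramer to establish purity and absolute yield for each fraction. If a coreceptor seems absent, rule out masking by leftover antibody. Also compare respiration in MAIT cells purified identically from both groups before scaling up.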